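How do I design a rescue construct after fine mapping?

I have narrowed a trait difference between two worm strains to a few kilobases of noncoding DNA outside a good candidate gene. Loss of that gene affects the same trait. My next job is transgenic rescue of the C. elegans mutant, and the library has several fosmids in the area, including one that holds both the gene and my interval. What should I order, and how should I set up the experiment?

Order enough overlapping fosmids to cover roughly 25 to 40 kb on both sides of the gene, and inject them together from the outset.

A causal variant outside the gene suggests regulation from a distance, but it does not mark the edge of the regulatory region. Mapping is blind to anything your strains have in common. A clone can therefore contain the gene and the entire interval while missing something essential, and its failure could make you abandon the right candidate.

1. Secure the genetics with independent alleles and complementation tests. Without these, a negative result says very little.
2. Lay out the clones. An insert holds about 35 to 40 kb, so expect to need two or three, with overlaps that allow recombination in the array. Be generous on the side opposite the variant as well. Where the interval lies within another gene, cover that gene completely.
3. Mix the fosmids at about 10 ng/µL apiece, add a fluorescent marker, and inject the mutant.
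4. In the same round, inject each individual fosmid and a compact construct of the gene. Make marker-only lines too, because the marker itself can shift behavior.
5. Keep at least three independent lines from every mixture and assay each at least three times. Judge each phenotype separately, since correct expression in one tissue does not guarantee it in another.
6. If the mixture alone succeeds, trim from each end to find the required DNA. Repeat it with your candidate disrupted to rule out the other genes in the span.
7. If everything fails, extend the span or build arrays with complex genomic carrier DNA before rejecting the candidate.

Most worm genes need far less DNA than this. The suggested lengths derive from just one locus, and neither flank is known to be necessary by itself. The benefit could also come from protection against silencing. Your own trimming will show how much matters at your gene.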